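Dear colleague,

A virologist would naturally assume that a drug present throughout infection does at least as much as one added halfway. Yet a blocker of compartment acidification can leave yield normal on the first schedule and sharply reduce it on the second. Possibly the cells compensate.

Fly researchers meet something similar when they step up electric shocks to provoke seizures. Gentle opening shocks can apparently protect against stronger ones, perhaps by depleting synaptic vesicles. Whatever the mechanisms, both challenges do most when new. That brings me to your plan.

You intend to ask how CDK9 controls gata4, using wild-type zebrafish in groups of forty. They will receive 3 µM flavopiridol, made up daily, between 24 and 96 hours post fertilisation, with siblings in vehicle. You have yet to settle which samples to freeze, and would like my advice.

Your final larvae will be like the long-treated cultures and previously shocked flies, so don't assume that they are still inhibited. Phosphorylation of CDK9's target, polymerase II Ser2, can be back to normal by then, fresh drug notwithstanding. Cdk9 protein climbs, and gata4 ends above control after first falling. You could get the regulation backwards.

Freeze material for both RNA and protein within hours of the first dose, then each day through harvest. Compare gata4 and phospho-Ser2 with same-age siblings. Trust the direction seen when phosphorylation is first clearly down, and regard a later reversal as possible rebound even if phosphorylation stays low.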